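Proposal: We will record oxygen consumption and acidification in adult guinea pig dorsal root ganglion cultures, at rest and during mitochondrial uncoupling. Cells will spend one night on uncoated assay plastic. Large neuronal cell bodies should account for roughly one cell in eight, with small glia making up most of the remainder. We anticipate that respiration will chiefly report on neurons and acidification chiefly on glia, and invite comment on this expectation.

Review: The prediction awards a signal to one population on the strength of its numbers and its supposed metabolic habits. Neither establishes how much it produces. A small cell can depend heavily on a pathway and still carry far less flux through it than a large neighbour does. The glial share of acidification may therefore be much lower than proposed, in which case a neuronal response to uncoupling would be published as glial.

In comparable overnight cultures from adult rats, with only about 10% neurons, the remaining cells can make a minimal contribution to both measurements, so that neurons can be studied without purification. Their greater size is the probable explanation. I suspect the same in guinea pigs, but a thinly documented result in rats cannot establish it.

Please add neuron-depleted sister wells. Wash them repeatedly with medium shortly after plating, having first checked that guinea pig neurons also detach more readily than the other cells. Run them beside the intact cultures, and count both cell classes with NeuN and DAPI. Estimate the non-neuronal share as the background-corrected ratio of washed to mixed rates, multiplied by the ratio of mixed to washed non-neuronal counts. Calculate it for each signal, both at rest and uncoupled. If well-populated washed wells yield only a small share, retain the mixed preparation and describe both signals as mainly neuronal.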